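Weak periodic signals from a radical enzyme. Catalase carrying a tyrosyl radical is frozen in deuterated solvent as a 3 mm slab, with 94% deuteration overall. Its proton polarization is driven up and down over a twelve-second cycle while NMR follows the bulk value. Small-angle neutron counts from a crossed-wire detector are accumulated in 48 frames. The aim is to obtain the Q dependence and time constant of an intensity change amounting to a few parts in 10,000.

The essential measurement is a blank cycled exactly like the enzyme. A multiwire detector can modulate its own pixels in time with the frames, by roughly 7 × 10⁻⁴, with the phase stepping between rows. In beam spots this resembles changing transmission, and it spreads along the wires into low-Q data. Subtracting the cycle mean leaves it intact.

1. Inspect the image and minimize leakage past the beamstop.

2. Measure matched solvent to comparable statistics with the same microwave cycle, trigger, frames, geometry and beamstop. Dilute enzyme can substitute, but subtracting it removes some signal.

3. Do not divide frames by a beam spot. For this slab, ΔT/T ≈ 0.1ΔP, so an NMR change of 10⁻⁴ implies only 10⁻⁵ in transmission.

4. Put both runs on a common scale. For each, calculate Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, the deviation of frame k from the cycle mean.

5. With M = 48, sum over frames to obtain C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M). Keep both, since signal and artefact may differ in phase. Add harmonics only if residuals require them.

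6. Map atan2(S,C) for individual bright pixels. Regular steps between rows point to the detector. Also compare radial averages from rows crossing the spots with strips avoiding them, which should agree for isotropic scattering.

7. Subtract the blank's C and S from the enzyme's at every Q, and fit the differences for amplitude and time constant. This assumes unchanged detector behaviour.

8. As a cross-check, or without a blank, fit the enzyme's own Z with the signal model plus a smooth background varying in both Q and time. A flat offset is inadequate. Include polarization-dependent incoherent scattering and constrain bulk polarization by NMR. Report disagreement between the routes as systematic uncertainty.

The artefact's size comes from one detector, so determine your own. Omit the subtraction if the blank's modulation is demonstrably negligible. Pixelwise correction against water remains untested.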